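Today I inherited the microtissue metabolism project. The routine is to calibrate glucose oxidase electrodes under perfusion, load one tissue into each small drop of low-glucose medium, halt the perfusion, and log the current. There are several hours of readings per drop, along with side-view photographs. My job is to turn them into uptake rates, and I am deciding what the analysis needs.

What does this current actually represent? It reports hydrogen peroxide, which perfusion normally removes. In a still drop it may build up, so the perfused calibration would overstate glucose and understate uptake.

Not every rig is affected. I should repeat the routine with an enzyme-free electrode in each drop and include drops without tissue. If that electrode stays quiet and those drops read true after evaporation correction, I can convert directly.

If peroxide is substantial, I need decay rates instead. The photographs give volume V, so I can rescale background-subtracted current as y = I·V/V0. I then fit y = a·exp(−kP·t) + c·exp(−kt), having measured the clearance constant kP in unperfused peroxide solution. Glucose loss is k, which includes the enzyme's consumption, roughly kE = S/(F·V0) for a thin coating. Here S is the calibration slope, F is Faraday's constant, and V0 is the starting volume. With starting glucose C0, uptake is (k − kE)·C0·V0·exp(−kt).

Support for this model is still slim, so I want a separate glucose assay on collected drops.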